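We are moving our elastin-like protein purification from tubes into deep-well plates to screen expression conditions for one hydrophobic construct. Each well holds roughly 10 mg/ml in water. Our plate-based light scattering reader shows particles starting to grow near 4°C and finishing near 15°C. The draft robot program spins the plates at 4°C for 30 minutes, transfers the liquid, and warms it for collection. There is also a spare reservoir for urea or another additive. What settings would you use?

A long clearing spin is customary, but here it keeps removing product that has just begun aggregating. Most should stay in the liquid, especially if you spin briefly. Leave urea out for now, because 4 M can stop the protein precipitating on warming. Spin matching plates for 2, 5, 10 and 30 minutes, checking well temperatures afterward. From gel bands corrected for volume and dilution, calculate loss as pelleted product divided by total product. Program the shortest time that clears contaminants. Recovery figures from tubes may not transfer to a plate rotor.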